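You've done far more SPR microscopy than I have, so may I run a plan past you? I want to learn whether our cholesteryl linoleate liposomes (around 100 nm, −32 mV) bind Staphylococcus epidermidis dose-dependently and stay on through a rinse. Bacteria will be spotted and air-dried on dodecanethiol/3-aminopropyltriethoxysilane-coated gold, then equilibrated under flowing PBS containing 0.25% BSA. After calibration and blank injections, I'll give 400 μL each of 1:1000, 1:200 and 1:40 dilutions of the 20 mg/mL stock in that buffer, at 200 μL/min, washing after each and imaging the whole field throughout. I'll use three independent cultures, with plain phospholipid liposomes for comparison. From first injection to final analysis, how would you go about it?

The first thing I notice is that aminosilane could attract liposomes at −32 mV, and dodecanethiol could take up lipid, so some signal may come from the coating. Would that pass for bacterial binding? It could in a surface-averaged measurement, but you're imaging the whole field, so every frame shows bacteria alongside exposed coating. The BSA should also cover much of that coating before any liposomes arrive.

Then there's refractive index. Your doses are 20, 100 and 500 µg/mL in running buffer, so the highest adds roughly 0.00007 refractive index units from lipid. That may give a visible step, but it appears across the field and disappears on washing. Neither effect undermines your plan, since local referencing and post-rinse readings separate them from retention on cells.

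I'd start with a stable baseline and your blanks, then choose regions on well-attached bacteria, each paired with nearby cell-free surface, before seeing any binding. Inject from lowest to highest concentration. Each injection lasts two minutes, and I'd follow it with a fixed wash of about ten minutes, extending the last to perhaps thirty. Run the plain liposomes identically on fresh spots from the same cultures, on a separate chip and at matched particle concentrations.

For analysis, convert intensity using your calibration, exclude cells that move or detach, and subtract the local background and blank traces. Take one reading just after the bulk solution clears and another at the end of each wash. Their ratio gives the fraction retained. Plot the retained signal against dose, labelling it as cumulative because material carries over. Two-minute injections may not reach equilibrium, so I wouldn't force a Kd.

Finally, average cells within each culture and compare formulations with n = 3. A cell-localised signal that grows with dose and survives rinsing answers your question, and any excess over plain liposomes shows what your formulation adds.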